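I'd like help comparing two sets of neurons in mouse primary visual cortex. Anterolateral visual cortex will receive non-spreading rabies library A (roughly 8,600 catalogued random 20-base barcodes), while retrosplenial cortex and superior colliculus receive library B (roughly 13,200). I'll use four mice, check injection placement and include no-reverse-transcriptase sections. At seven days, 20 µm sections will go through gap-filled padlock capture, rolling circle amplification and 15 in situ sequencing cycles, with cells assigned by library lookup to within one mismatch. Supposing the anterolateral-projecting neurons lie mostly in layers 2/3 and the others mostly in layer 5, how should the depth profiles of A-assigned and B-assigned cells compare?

Your readout reports a 15-base sequence at a position, so the question is whether anything besides projection target could put an A or B identity there.

Reading only 15 of the 20 bases and allowing a mismatch could confuse the libraries. However, there are about a billion possible 15-mers, and each has only 46 sequences within one mismatch, counting itself. The chance of an A barcode lying that close to any B barcode is roughly 0.06%, and an uncatalogued random sequence would match either library about 0.1% of the time. Blurring your profiles would take misassignment of many percent. Just discard ambiguous matches.

Barcode RNA in passing neurites could also be credited to the wrong soma, particularly where layer 5 apical dendrites cross layers 2/3. Infected somata normally contain many copies, though, whereas neurites contribute scattered spots, so requiring several concordant reads per cell should keep this minor. If the populations really shared a depth distribution, chance matches would leave their profiles overlapping, and stray spots would be unlikely to create two separate peaks of well-filled somata.

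Under your supposition, A-assigned cells should peak superficially in layers 2/3, roughly 100 to 350 µm below the pia, and B-assigned cells deeper in layer 5, roughly 450 to 700 µm, with some overlap in the tails. Normalize each profile to its own cell count, since uptake will differ between injections, and keep convincingly double-labelled cells as a separate group. The B profile will represent retrosplenial and collicular projections pooled.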